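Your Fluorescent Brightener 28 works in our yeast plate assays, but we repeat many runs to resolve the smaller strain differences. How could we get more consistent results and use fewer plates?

The biggest gain usually comes from testing at the dose where your strains separate best. Run one pilot at 0, 10, 25, 50 and 100 µg/mL, going higher for resistant strains, then keep just two informative doses and a dye-free control. If you are scoring partial chitin recovery in resistant mutants such as chs6Δ, first try 50 µg/mL in synthetic complete agar with 70 mM potassium phosphate, pH 7.0, which may separate them better, since high doses on YPD can also pick up unrelated defects.

That range is sensitive to small plate differences, so standardize the pouring. Make a 10 mg/mL stock, check that it is fully dissolved, filter it and freeze single-use aliquots in the dark. Buffer YPD agar to pH 6 with 50 mM MES, since the dye can precipitate in acidic medium. Add dye at about 55°C, mix thoroughly and pour equal volumes. Store plates dark, use them within a few days, and recheck the dose with each new lot.

Inoculum matters too, because dense spots bind dye and shelter themselves. Adjust log-phase cultures to the same OD and spot threefold dilutions, which resolve differences that tenfold steps miss. Square plates and a multichannel pipette let you fit more strains alongside the same sensitive and resistant references. Photograph at fixed times and normalize to growth without dye, using three independent cultures.

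If differences remain marginal, 96-well growth curves cover many doses at once, although dye-induced clumping can distort OD. For very close pairs, competing marked strains in one culture is usually more sensitive.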